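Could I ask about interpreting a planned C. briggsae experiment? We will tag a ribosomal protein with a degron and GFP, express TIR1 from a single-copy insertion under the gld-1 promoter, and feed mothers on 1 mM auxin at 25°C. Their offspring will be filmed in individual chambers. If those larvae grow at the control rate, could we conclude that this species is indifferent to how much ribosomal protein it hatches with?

Your conclusion concerns the larva, while your intervention is aimed at the mother's gonad. Whenever development separates a treatment from its readout, a negative result has two readings: the loss was harmless, or there was no loss by the time you looked. A generous dose doesn't decide between them, because the dose doesn't set where or when the degrading machinery is made.

In C. elegans, TIR1 driven by gld-1p leaves hatchling RPS-26 at its normal level even with 1 mM auxin. Nobody knows whether late synthesis, expression strength or timing is responsible. That evidence covers one protein in another species, so for you it is only a suspicion. Still, you could end up reporting a tolerant species when you had simply never depleted it.

Settle the driver first. In C. elegans, the one to use is sun-1p, active in the germline and early embryo, with 250 µM auxin for 24 hours from L4. It lowers hatchling protein by only about 12%, yet slows growth until levels recover during L1. Build the corresponding briggsae line, and compare background-subtracted fluorescence per body area at hatching with that of untreated controls. If high doses leave it unchanged, try another driver. Once you see a drop, titrate towards 10-15% and measure growth in the first hours after hatching.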